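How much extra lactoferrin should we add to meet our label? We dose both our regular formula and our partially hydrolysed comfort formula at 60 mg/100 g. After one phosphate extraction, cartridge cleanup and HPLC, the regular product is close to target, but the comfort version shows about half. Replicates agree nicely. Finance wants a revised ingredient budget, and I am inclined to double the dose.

Hold the budget until you know whether your assay is losing protein. Assuming heparin cleanup, spike both powders and calculate recovery as 100 × (spiked − unspiked) / added. Plain pH 8 phosphate often works, but hydrolysed formula gives unexplained differences between labs. Try two warm extractions.

If recovery stays under 90%, combine 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 in pH 6.0 phosphate, considering two or three extractions at your level. Verify this single-lab recipe with new spikes, then remeasure before changing the dose.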